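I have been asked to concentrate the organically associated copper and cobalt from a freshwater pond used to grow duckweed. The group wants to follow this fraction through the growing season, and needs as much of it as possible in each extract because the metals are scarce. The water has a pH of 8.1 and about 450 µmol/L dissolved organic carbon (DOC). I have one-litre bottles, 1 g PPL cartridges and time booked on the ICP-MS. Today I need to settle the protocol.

Most of the organic molecules that carry metals are charged at pH 8, so they slip through PPL and take their metals along. If I load the pond water as it comes, I will pour most of my target away. At pH 2 those molecules are protonated, and about four times as much carbon sticks. Some complexes will dissociate, but I have to count both effects:

Metal yield ratio = carbon yield ratio × fold change in extract metal/carbon.

Copper per carbon should roughly halve, leaving me twice the copper. Cobalt per carbon should hardly move, leaving me four times the cobalt. So I will acidify.

1. I will filter the water and set aside portions for DOC and total dissolved metals.
2. I will add trace-metal-grade HCl until the filtrate measures pH 2.
3. I will condition each cartridge with methanol, followed by 0.01 M HCl.
4. I will load one litre slowly. Its 0.45 mmol of carbon is below the limit of about 1 mmol per gram.
5. I will rinse with two cartridge volumes of 0.01 M HCl and dry under nitrogen.
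6. I will elute with at least 5 mL methanol and get the volume by weighing.
7. I will evaporate an aliquot completely, take it up in 1 M nitric acid with a rhodium internal standard, and sonicate for 10–15 minutes before ICP-MS.

Recovery is blank-corrected extracted metal over total dissolved metal loaded, and it may be only a tenth or less. If our totals involve chelating resin, I must UV-digest first or cobalt will read low.

My expectations come from limited river evidence, so I will extract replicates of this pond at both pH values and compare yields and metal/carbon ratios. I will call the result metal extractable by PPL at pH 2, since the original complexes may not have survived.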